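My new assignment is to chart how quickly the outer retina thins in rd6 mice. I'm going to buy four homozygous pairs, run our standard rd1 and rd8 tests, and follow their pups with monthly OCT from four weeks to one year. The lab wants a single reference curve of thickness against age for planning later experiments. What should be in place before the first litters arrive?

I need the parents' rd10 status first. Purchased rd6 stock can carry this Pde6b allele, and our rd1 test examines exon 7, so it misses rd10 in exon 13. Two carriers would give roughly one-quarter homozygotes, whose outer nuclear layer disappears by six weeks, dragging my slow curve down. OCT at four and six weeks can pick out those pups, but it cannot pick out carriers. I'll Sanger sequence exon 13 in all eight adults, read c.1678C>T on the coding strand, and pair only C/C mice.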